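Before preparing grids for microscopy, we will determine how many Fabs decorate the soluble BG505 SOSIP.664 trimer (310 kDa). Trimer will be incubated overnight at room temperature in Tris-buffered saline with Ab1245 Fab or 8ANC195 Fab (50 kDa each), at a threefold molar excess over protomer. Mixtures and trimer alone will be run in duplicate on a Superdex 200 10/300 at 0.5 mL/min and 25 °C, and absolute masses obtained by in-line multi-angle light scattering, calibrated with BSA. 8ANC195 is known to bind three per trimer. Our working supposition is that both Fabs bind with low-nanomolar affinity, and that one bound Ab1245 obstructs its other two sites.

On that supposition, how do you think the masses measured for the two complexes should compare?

Multi-angle light scattering gives mass independently of shape and elution position, so each bound Fab should add about 50 kDa to the measured trimer. A threefold excess over protomer supplies nine Fabs per trimer, and an overnight incubation at the micromolar concentrations usual for this method should fill every available site. The excess Fab will elute well after the complexes.

One consideration is whether Fab could fall off once the column separates complex from free Fab. The complexes will elute in roughly 20 minutes. Low-nanomolar Fabs typically have bound lifetimes of roughly tens of minutes to hours, and the binding sites in the peak remain at roughly high-nanomolar to micromolar concentration, far above the dissociation constant, so released Fab tends to rebind. Any loss should trim the masses only slightly, mainly at the dilute edges of the peak. It should not turn three Fabs into one, and 8ANC195 shows what full occupancy looks like under the same conditions.

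The expected gap of 100 kDa is comfortably larger than the usual measurement error of a few percent. Subtracting the trimer-alone mass also largely removes any common offset from its glycans.

On your supposition, the Ab1245 complex should measure about 360 kDa, with one Fab per trimer, and the 8ANC195 complex about 460 kDa, with three. The Ab1245 complex should be lighter by about 100 kDa.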